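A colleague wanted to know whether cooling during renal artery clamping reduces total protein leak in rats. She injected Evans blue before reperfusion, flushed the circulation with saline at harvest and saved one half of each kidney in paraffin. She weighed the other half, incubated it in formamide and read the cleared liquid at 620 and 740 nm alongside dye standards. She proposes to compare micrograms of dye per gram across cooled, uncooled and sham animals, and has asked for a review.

Her comparison is appropriate. Evans blue misleads when someone looks for leaked dye in thin, fixed sections under brightfield illumination. There, tubules can appear colorless despite a deeply blue organ, and locating the leak requires albumin immunohistochemistry. Her numbers, however, come from dye extracted from bulk tissue. The measured half never went through paraffin processing or sectioning, so visibility on a slide has no bearing on the result.

She should proceed with the usual calculation. She can use the 740 nm reading for the lab's established background correction, convert corrected absorbance to concentration with the standard curve, and calculate dye content as concentration × extract volume / tissue mass. Samples above the linear range need diluting and rereading. Each rat contributes one value to the group comparison.

The ordinary checks still apply. Dose, circulation time and flushing should match across groups, because dye retained in vessels also enters the extract. She should state that she used wet mass, which rises with edema. Her question concerns total leak, so the paraffin blocks can stay in storage.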